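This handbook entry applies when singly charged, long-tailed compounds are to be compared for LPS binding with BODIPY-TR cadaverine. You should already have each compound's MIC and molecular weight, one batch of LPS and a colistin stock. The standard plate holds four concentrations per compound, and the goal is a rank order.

1. Titrate one compound with LPS to four times its MIC to locate any peak, because the range below has limited support.
2. Dose at one eighth, one quarter, one half and one times the MIC, or lower if the peak comes early. Displacement can be substantial at these doses, whereas fluorescence can decline from around twice the MIC.
3. Inspect every curve, even below the critical micelle concentration. The suspected cause is quenching in compound–LPS micelles, which LPS-free controls miss.
4. Rank rising portions at matched molarity. Report falling points separately, since they understate binding.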